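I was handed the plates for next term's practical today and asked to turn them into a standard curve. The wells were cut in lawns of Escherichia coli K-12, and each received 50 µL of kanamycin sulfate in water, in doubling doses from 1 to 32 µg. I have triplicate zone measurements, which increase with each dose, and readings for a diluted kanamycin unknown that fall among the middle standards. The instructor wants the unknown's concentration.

This is a freely soluble antibiotic applied in water, and every doubling widens the zone. I would worry about zones vanishing at high doses with a hydrophobic peptide loaded from organic solvent, and would then search several orders of magnitude for both ends of its active range. Nothing here calls for that. I will measure zone width from the well's edge, regress its square on log dose and check the residuals. Then I will interpolate the unknown's dose, divide by 50 µL and multiply by its dilution factor.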